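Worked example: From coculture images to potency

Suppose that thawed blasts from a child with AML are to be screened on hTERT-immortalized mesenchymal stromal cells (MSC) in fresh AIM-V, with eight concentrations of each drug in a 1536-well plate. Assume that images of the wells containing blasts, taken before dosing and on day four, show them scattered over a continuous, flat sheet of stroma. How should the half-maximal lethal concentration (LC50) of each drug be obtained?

These counts can be analyzed in the ordinary way. Thawed leukemia cells in fresh serum-free medium sometimes detach an MSC layer, with strong cases developing holes within a day and ending in dense mixed clumps. Such cultures give doubtful potencies and are repeated with one third MSC-conditioned medium alongside fresh. Stroma-only wells cannot reveal the problem, because they stay intact regardless.

In this example, however, the continuous sheet is seen in the wells that contain the blasts, both before treatment and at the end. The layer has held, as it does in most screens, and there is no need to change the medium or spend another vial.

1. Segment the images and classify the objects as live blasts, dead blasts, or stromal cells. Compare the software's assignments with several images by eye.
2. Remove wells with documented technical faults, such as a missed dispense or failed focus, using the same rules throughout the plate.
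3. Average the live blast counts in the sample's vehicle wells. Confirm that enough cells remain to measure killing and that the replicates agree.
4. Express each treated well as percent survival, which is 100 times its live blast count divided by the vehicle mean.
5. Fit a four-parameter logistic curve to survival against log concentration, keeping the replicates as separate points. Examine the fit for systematic departures from the data.
6. Read off the concentration at which killing is half maximal, and calculate its confidence interval. If the doses do not span the response, report a bound and do not extrapolate.
7. Review the stromal counts across the same concentrations to see whether a drug also affects the feeder cells.

Accept the well-fitted LC50 values from this fresh-medium plate, and use them to rank the drugs for this sample.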